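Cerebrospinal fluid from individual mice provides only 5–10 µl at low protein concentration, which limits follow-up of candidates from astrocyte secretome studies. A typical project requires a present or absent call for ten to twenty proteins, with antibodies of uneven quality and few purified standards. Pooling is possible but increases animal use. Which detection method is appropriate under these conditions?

Targeted mass spectrometry by parallel reaction monitoring (PRM) is the best fit. It can measure all twenty candidates in one injection from one mouse, without antibodies or purified proteins.

Choose two or three unique peptides per protein, preferably ones observed in the secretome data, and buy crude heavy-labeled versions, which are adequate for confirming identity. Develop the assay on astrocyte conditioned medium, then test it on a small pool of leftover CSF. A 5 µl sample contains roughly 0.5 to 2 µg of protein. Reduce, alkylate and digest it with trypsin in one low-binding tube, skipping depletion to limit losses. Add the heavy peptides and run scheduled nanoflow PRM over about 60 minutes.

Define detection beforehand, for example as two peptides that coelute with their standards, each with at least three fragments in matching ratios. Run a standards-only blank, since traces of unlabeled peptide can produce false positives. Report negatives as "not detected", because proteins below the low ng/ml range will often be missed.

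Blood contamination is the main source of misleading positives. Collect from the cisterna magna with a glass capillary, spin promptly, and include hemoglobin and apolipoprotein B peptides to flag contaminated samples. Cystatin C or transthyretin makes a useful positive control. Five or six mice per group is a reasonable start, with results reported as the number positive.

For cytokines and growth factors at pg/ml levels, use a proximity extension assay such as Olink, which needs about 1 µl, provided the mouse panel covers the targets. Simoa or electrochemiluminescence assays suit one or two scarce proteins with validated antibody pairs. Data-independent acquisition is preferable while the candidate list is still changing, at some cost in sensitivity. Conventional westerns consume too much sample, and pooling is best reserved for immunoenrichment of an important candidate that these methods miss.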